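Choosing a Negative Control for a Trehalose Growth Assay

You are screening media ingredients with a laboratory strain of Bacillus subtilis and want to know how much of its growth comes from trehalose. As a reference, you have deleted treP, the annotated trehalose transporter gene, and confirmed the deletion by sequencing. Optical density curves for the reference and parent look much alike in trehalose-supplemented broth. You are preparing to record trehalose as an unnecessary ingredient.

Matching curves arise when neither strain benefits from a sugar, but also when both do. Another phosphotransferase system might be supplying the surviving enzymes. Check by incubating washed cells on trehalose alone for 72 hours beside parent and no-carbon controls. Keep this reference only if growth tests exclude a bypass. Otherwise, delete treA, encoding trehalose-6-phosphate hydrolase, after checking the genome for substitutes, and repeat the test. Also grow the new mutant in broth with and without trehalose. Poorer growth with trehalose reveals sensitivity, which must be reported separately.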